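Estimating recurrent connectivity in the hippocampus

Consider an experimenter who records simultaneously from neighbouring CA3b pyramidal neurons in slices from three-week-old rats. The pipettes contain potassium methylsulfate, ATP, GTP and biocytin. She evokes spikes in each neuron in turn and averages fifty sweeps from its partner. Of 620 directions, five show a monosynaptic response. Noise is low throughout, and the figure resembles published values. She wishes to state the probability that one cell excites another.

The quotient 5/620 is a detection rate, and it may be several times smaller than functional connectivity. Whole-cell recording can mask these synapses, possibly because pressurised pipettes release ATP and GTP into the tissue on their way to the cell. Suppression would precede the first sweep and leave the traces looking excellent. Agreement with the literature is weak support, since similar solutions may share the bias.

The essential control is to omit both nucleotides in interleaved slices of matching age, temperature, subregion and intersomatic distance. About 500 directions are needed per solution, with gentle approaches and checks for rundown. For each, calculate p = connections / directions tested. Report p(free) / p(standard) with an interval that accounts for clustering by animal. Where masking operates, expect around 1% or less with nucleotides and 4–5% without.

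Voltage imaging provides an independent check that needs no pipettes, and tracing the biocytin fills helps to assess axon loss. Because the size and cause of the effect remain uncertain, no fixed multiplier can replace the comparison.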